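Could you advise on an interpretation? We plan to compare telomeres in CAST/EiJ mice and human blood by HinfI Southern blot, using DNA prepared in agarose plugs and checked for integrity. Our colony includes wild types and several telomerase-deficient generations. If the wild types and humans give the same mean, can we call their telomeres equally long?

Most people would worry about shearing, but your plugs and integrity check cover that. My concern is that the size of a composite is standing in for one constituent, which then gets credit for the rest. Assays of bacterial protein injection share this weakness: protein from engulfed bacteria is counted too, possibly creating an apparent difference between host cell lines.

Your fragments comprise repeats plus subtelomere, and the second portion can differ between species. C57BL/6 HinfI fragments carry some 10 kb of it, against a few in humans. I suspect your mice would likewise have shorter tracts than the match implies, though their offset needs measuring.

Run equal amounts of digested DNA from wild types and successive deficient generations on one gel. Fit mean length against total telomeric signal, and take the zero-signal intercept as your strain's offset. Claim equality only if it survives subtracting each species' own offset.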